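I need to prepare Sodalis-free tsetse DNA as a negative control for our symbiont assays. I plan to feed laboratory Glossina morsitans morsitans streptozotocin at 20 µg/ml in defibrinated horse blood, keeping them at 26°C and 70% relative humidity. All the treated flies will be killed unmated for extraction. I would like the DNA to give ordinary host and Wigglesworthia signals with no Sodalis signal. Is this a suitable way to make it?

A symbiont qPCR signal comes from the bacterial genomes extracted along with the fly's own DNA. Repeated streptozotocin feeding eliminates Sodalis, while Wigglesworthia density remains normal even at 20 µg/ml. That is the combination I want in the tube.

The trouble with this dose arises when the flies must found a line. At 2.5–20 µg/ml, ovaries atrophy and deposition ceases after the first cycle, with no warning from Wigglesworthia qPCR. For breeding, I would use 0.5 µg/ml in every meal and count larvae through at least two cycles. But my flies will all be killed unmated, and their fertility cannot affect the result. Waiting for another generation would only delay the job.

The work can follow the ordinary route.

1. I'll set up newly emerged flies in a treatment cage and keep untreated flies of the same age beside them.

2. I'll give the treatment cage 20 µg/ml at each meal, three days a week. That takes 200 µg of drug per 10 ml of blood. I won't substitute a single injection, which I would expect only to halve Sodalis.

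3. After repeated meals, I'll sample both cages for Sodalis by qPCR and microaerophilic culture. I'll harvest once the treated samples are negative and the untreated ones positive.

4. I'll extract each fly separately, handling treated material away from the positive controls and including an extraction blank.

5. I'll test each extract for Sodalis and a host gene, so that a failed extraction cannot pass as a clean negative. I'll also divide Wigglesworthia genome copies by host genome copies and compare with the untreated flies.

6. I'll pool the extracts that pass and freeze them in aliquots.

The proposed dose suits this purpose, and I am going ahead at 20 µg/ml.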